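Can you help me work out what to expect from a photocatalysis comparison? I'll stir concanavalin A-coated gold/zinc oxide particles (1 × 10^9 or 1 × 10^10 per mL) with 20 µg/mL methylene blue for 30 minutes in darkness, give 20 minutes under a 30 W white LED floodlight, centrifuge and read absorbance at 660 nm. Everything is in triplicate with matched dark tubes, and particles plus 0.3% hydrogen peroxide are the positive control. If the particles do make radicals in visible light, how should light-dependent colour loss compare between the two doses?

Dye can leave your final reading by sticking to the particles, by reacting with their radicals, or by bleaching on its own. Adsorbed dye goes into the pellet, and the higher dose will remove more. Your dark equilibration and matched dark tubes account for that, provided you subtract each dose's own dark result.

Direct bleaching is not removed by that subtraction, because methylene blue absorbs the lamp's red light. However, I would expect only a small loss in 20 minutes, roughly a few percent at most under ordinary floodlight conditions. It would also be similar at both doses, so it would shrink their ratio without reversing their order. It matters mainly if the particle effect is itself tiny, and an illuminated dye-only tube will measure it. Peroxide is present only in the positive control, so it cannot account for a difference between your test doses.

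At the last step, 20 µg/mL is roughly 60 µM dye, giving an absorbance of roughly 3 to 4 in a 1 cm cuvette. That could hide real loss on many instruments, so dilute the cleared supernatants equally, about fivefold, or use a short path. Take care to leave the pellet behind, since stray particles would add apparent absorbance.

If the particles make enough radicals to bleach the dye measurably, 1 × 10^10 per mL should give clearly more light-dependent colour loss than 1 × 10^9. Expect less than a tenfold difference, because of the shared background, shading and dye depletion, and the lower dose may sit close to dye alone. The protein coat will consume some radicals at both doses, reducing the losses without changing their order.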